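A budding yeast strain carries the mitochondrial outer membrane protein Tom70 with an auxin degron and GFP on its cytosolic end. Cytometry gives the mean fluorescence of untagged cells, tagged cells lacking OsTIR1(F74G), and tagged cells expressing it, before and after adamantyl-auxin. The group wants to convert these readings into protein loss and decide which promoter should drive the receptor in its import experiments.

Each reading is background, B, plus target signal. Cells without receptor give N, so the time course F(t) yields basal loss, 1 − (F(0) − B)/(N − B), and fraction remaining, (F(t) − B)/(F(0) − B).

Target P is synthesised at rate s and removed with rate constant k, so dP/dt = s − kP, and the plateau is s/k. It is tempting to assume that k keeps rising with receptor. However, the receptor must bridge target and ubiquitin ligase, and once it is non-limiting, more cannot help. A surplus might occupy the two partners separately, lowering k, although that explanation is unproven.

Therefore drive OsTIR1(F74G) from the moderate ADH1 promoter. The very strong TDH3 promoter can raise both basal loss and the plateau. With ADH1 and 0.5 µM adamantyl-auxin, targets around the 80th to 90th abundance percentile can fall about 90% in 30 minutes and over 95% in 60. For the very most abundant, large s probably sustains the plateau, and extra receptor does not help. Few targets underpin these figures, so compute both quantities for each promoter you consider.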